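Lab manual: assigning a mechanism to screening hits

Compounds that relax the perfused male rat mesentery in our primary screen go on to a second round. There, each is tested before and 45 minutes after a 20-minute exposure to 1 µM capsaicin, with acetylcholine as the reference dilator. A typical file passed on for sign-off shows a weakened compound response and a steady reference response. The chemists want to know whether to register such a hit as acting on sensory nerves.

Register it as "capsaicin-sensitive, through sensory nerves or endothelial nitric oxide (NO)" until the work below is complete. Capsaicin frees calcitonin gene-related peptide (CGRP), which can leave the endothelium making hardly any stimulated NO inside an hour. Our reference stays steady because prostanoids substitute and hyperpolarization survives, so an NO-dependent hit can pass as neural. Every run needs a time-matched vehicle partner.

1. Unmask the NO response before capsaicin and at the compound's test time. This is the decisive control. Pretreat for 15 minutes with 10 µM indomethacin and maintain it to exclude prostanoids. Raise tone with 70 mM KCl, removing equimolar sodium, to exclude hyperpolarization. Infuse 100 nM acetylcholine for one minute. Reserve separate beds, because potassium triggers nerves too.

2. Infuse the NO donor SNAP (300 nM, two minutes) to check the muscle. When only acetylcholine relaxation has fallen, record an endothelial effect of treatment. Rejecting such beds would hide it.

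3. Assay the hit against phenylephrine with and without nitro-L-arginine (100 µM, minimum 45 minutes) to see how much it needs NO. Use indomethacin here too, as prostanoids emerge after an hour of blockade.

4. Compute percentage relaxation after vehicle minus that after capsaicin, with both inhibitors and matched tone. NO loss cannot explain a gap that remains, so it supports nerves. A closed gap is compatible with NO loss or with nerves and NO in series.

5. Confirm by a route that avoids desensitization. Add 300 nM CGRP(8–37), or compare sham beds with beds seven days after topical 10% phenol on the superior mesenteric artery. Accept denervation only if CGRP still dilates and capsaicin does not, and note the accompanying sympathetic damage.

Waiting longer is no dependable shortcut, since NO synthase expression is down by three hours. These precautions derive from one laboratory's male rat mesenteries, so repeat the checks for other vessels, other agonists or chronic dosing.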